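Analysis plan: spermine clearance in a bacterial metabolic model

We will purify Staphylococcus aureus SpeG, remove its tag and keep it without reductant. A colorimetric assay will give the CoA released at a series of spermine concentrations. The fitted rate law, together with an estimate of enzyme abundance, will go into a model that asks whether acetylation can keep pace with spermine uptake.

The prediction will inherit the assay's conditions. Polyamine pre-incubation combined with detergent, a lower temperature, much less enzyme and more acetyl-CoA gives over a thousandfold higher apparent efficiency than adding untreated enzyme last at 37 °C without detergent. It also turns the spermine curve from sigmoidal to hyperbolic. That gap could reverse our conclusion. Since the responsible change is unknown, we will make them all.

1. We will prepare albumin-free buffer containing 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100.
2. Enzyme will be stored in it at 100 µg/mL and −80 °C with 4 mM spermine. A portion will be stored without polyamine.
3. We will make a 40 nM monomer stock in buffer with 0.4 mM spermine, then dilute it twentyfold into buffer with twice each final spermine concentration. Final levels will reach 1.5 mM, counting about 10 µM carryover.
4. Each 50 µL portion will be started with 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0 and run for five minutes at 22 °C.
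5. We will add 100 µL of 6 M guanidine-HCl, then 100 µL of 0.4 mM DTNB with 1 mM EDTA, both in 100 mM Tris pH 8.0, and read at 405 nm against enzyme-free blanks and thiol standards.
6. We will check that product rises linearly at low spermine, first reducing enzyme or time if it does not. As no holding time is established, we will also test a longer wait before starting.
7. We will compare Hill and Michaelis–Menten fits, and judge pre-incubation itself only against the polyamine-free portion assayed identically.

Which protocol reflects the cell is unknown. We will therefore enter the constants with their conditions and order of addition, and present predicted clearance as conditional on that assay.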